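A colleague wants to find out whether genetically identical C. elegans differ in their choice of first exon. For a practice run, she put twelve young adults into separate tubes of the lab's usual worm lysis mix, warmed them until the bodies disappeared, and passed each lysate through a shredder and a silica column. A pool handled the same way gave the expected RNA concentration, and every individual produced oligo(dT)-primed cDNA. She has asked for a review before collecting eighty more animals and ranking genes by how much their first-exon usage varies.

Replace the warm digestion with immediate bead milling of intact worms before collecting any more. Incubation in detergent and proteinase K can substantially degrade RNA while sparing yield, so her concentration reading offers no reassurance, and neither column repairs broken molecules. Oligo(dT) priming of broken transcripts loses their 5′ ends. Uneven damage could therefore masquerade as the very first-exon variation she hopes to rank.

As a starting point, she should put each washed worm in 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. She should mill at 20–30 Hz for 2 minutes, reverse the rack, repeat, then spin and purify the supernatant by RNeasy. Recovery should be about the same. Keeping the digestion as a softening step would defeat the purpose.

A single worm gives too little RNA for dependable integrity testing, and the evidence from pools is limited. She should pilot three pools of about 30, aiming for an RNA Quality Number of at least 8, and inspect every individual's cDNA lengths and gene-body coverage before ranking genes.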